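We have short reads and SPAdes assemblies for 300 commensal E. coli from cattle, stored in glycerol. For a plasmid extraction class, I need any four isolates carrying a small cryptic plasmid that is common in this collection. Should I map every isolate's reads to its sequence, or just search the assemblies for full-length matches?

An assembly search sees only what survived processing, and further checks on that output inherit its omissions. SPAdes can drop an entire plasmid from both contigs and graph even when the reads could reconstruct it, so a few of your carriers may look empty. Anyone declaring an isolate free of the plasmid would need to go back to the reads.

That error matters only if you rely on the negatives, though, and you want any four positives from a collection with plenty. Overlooking one merely means thawing a different tube. Search the assemblies, choose four isolates with convincing full-length matches, and streak them out for your class.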